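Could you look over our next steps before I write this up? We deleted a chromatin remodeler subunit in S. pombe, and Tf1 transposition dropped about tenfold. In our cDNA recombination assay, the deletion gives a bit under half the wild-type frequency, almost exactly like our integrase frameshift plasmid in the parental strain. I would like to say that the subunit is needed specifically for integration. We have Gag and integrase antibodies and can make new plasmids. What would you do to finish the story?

Hold that claim, because matching the frameshift suggests that something besides integration is wrong. Integrase protein boosts recombination even when catalytically dead. Your deletion carries intact integrase, so a pure integration block should leave about two-thirds of wild-type recombination. You are roughly a third below that. Here is my plan.

1. Make the proper reference, which matters most. Construct several integrase active-site substitutions, and confirm that each abolishes integration while keeping normal protein levels.

2. Run them beside wild type, the frameshift and your deletion with one reporter. Use replicate liquid cultures and count recombinants per viable cell, since patches can miss two- to fourfold drops.

3. Express everything as a fraction of wild type, and average the substitutions to get B. Put your cutoff slightly lower, guided by allele and replicate variation. For B = 0.67, a cutoff of 0.60 is reasonable, but that baseline rests on few alleles, so use your own.

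4. Divide the deletion's value R by B. Treat the ratio as approximate, because recombination may not track nuclear cDNA proportionally. If R misses the cutoff, consider expression, reverse transcription, nuclear import and recombination itself. Your much larger transposition drop leaves an additional integration defect quite possible.

5. Quantify Gag and integrase whichever way that comes out. If either is down twofold or more, set the strain aside as an integration candidate.

6. Put the frameshift element into the deletion. Any extra recombination due to integrase protein should disappear, leaving the level that the frameshift gives in the parent. A clearly lower value would point to a defect independent of integrase.

7. Measure mature cDNA on a DNA blot, bearing in mind that a normal amount does not show that it reached the nucleus.

If the deletion passes everything, call it a candidate for a late step. If it stays where it is, report that an integration block alone does not explain it.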